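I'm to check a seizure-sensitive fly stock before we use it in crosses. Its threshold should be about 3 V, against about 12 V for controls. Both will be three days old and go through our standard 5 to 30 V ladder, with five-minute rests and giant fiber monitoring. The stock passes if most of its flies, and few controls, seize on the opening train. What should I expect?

Age can shift seizure thresholds, but these groups are the same age.

I do notice that some animals will be stimulated again and again, and effects can fade as exposure goes on. Yeast that initially die back under fluconazole and cyclosporin A regrow by the third day, for reasons unknown. On a voltage ladder, weak trains can apparently protect flies from later ones, unevenly across genotypes, so some of my controls may reach 30 V without seizing despite ordinary thresholds.

Could that change my verdict? Protection can act only on trains that follow another, and the stock passes or fails on the opening one, when every fly is fresh. Nothing afterwards can alter that score.

If the stock is sound, I expect most of it to seize at 5 V, and few controls or none. I'll run the standard ladder unchanged and compare those two fractions.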